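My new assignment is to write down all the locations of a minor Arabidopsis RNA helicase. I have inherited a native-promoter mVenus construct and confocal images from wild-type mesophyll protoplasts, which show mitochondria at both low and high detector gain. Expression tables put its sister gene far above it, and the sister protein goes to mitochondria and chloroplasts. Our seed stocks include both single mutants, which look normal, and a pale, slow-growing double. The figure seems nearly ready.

What catches my eye is that the abundant sister has an extra compartment, and only the double mutant suffers. My helicase may be covering for it in chloroplasts. A weakly expressed protein can go unseen in one location while a redundant paralog is present, so extra gain in wild type has not settled the list. I need to vary the genetic background.

1. I will sow the sister's single mutant and confirm that it is a true knockout. The sickly double would add complications.
2. I will prepare knockout and wild-type protoplasts together and give both the inherited construct. This matters most, because it can expose another pool without a promoter change.
3. I will give a further batch of wild type a UBIQUITIN10-driven fusion, to see whether making more protein reveals chloroplasts.
4. I will include the tagged sister as my chloroplast positive control. Cells of each genotype with mitochondrial dye but no construct will set the thresholds, including any chlorophyll bleed-through.
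5. I will image at about 24 hours with identical settings across genotypes, exposing for chloroplasts even if mitochondria saturate. I will judge overlap in single planes, since projections can place a mitochondrion over a chloroplast, and log the positive fraction for each preparation.

Chloroplast signal in both the knockout and the overexpressing cells would support dual targeting. With overexpression alone, I would worry about mistargeting. The legend will state which conditions revealed each site, without implying how much is there in wild type.

I will also measure my helicase's transcript in the knockout to check for compensation, and search wild-type chloroplast proteomics for independent support. Stable native-promoter plants may be too dim to rule anything out. Since the effect is known qualitatively from a single pair, restoring the sister would be a useful check. Its mechanism is unknown, so I will not claim competition for import.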